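Find the protein RPS10 at the top of a sucrose gradient, far from the ribosomal subunits, and you might say it isn't ribosomal. You'd be wrong. The EDTA used to separate those subunits removes magnesium, slackens their RNA and releases the protein. A preparative step can dislodge a lightly held part while the larger structure survives.

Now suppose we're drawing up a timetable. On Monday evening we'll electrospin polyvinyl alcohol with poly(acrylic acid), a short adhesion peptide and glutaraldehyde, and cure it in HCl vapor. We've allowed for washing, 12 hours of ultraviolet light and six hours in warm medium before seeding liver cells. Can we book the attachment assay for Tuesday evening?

Before adding up hours, ask what has to survive that washing. The cured fiber, like the subunit, comes through. The blended peptide, like RPS10, drifts off. On Tuesday you'd see attachment no better than on the plain polymer, and write off a useful peptide.

Ribosomes can't tell you the remedy, and nobody knows why it works. Before any water or medium, immerse the dry, cured membranes in 1 M sodium hydroxide, which is corrosive, for 12 hours at room temperature. The peptide then stays without separate coupling. So run that soak on Monday night, wash with medium on Tuesday until the pH matches fresh medium, irradiate overnight, and do the warm soak and assay on Wednesday.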